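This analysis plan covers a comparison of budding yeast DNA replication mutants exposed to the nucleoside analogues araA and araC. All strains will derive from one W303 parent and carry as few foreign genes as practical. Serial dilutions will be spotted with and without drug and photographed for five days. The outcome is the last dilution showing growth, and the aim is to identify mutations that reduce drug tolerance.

Only strains expressing both human adenosine kinase (ADK) and human deoxycytidine kinase (DCK), confirmed by blotting, will enter the comparison. They will be prototrophic and grown on defined medium without thiamine, adenine, uracil or leucine. Under these conditions native import is adequate, and initial phosphorylation limits drug action. A design with a transporter and one kinase would therefore waste a gene and risk underactivating araA, making sensitive mutants look tolerant. Each mutant will be scored against the engineered parent, at doses that spare that parent but inhibit an engineered Pol δ proofreading mutant.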